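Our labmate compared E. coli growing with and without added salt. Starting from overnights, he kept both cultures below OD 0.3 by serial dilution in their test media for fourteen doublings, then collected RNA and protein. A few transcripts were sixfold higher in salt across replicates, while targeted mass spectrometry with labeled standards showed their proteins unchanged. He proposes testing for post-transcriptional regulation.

He should go ahead with those tests. Inherited protein can hide induction when cells are harvested a doubling or two after stationary phase, because even an untreated overnight may have strongly expressed the treatment's target genes. His cultures, however, went through fourteen doublings at low density. The original biomass makes up about one part in sixteen thousand, so even a large starting excess would be negligible. Post-transcriptional regulation is the reasonable reading, and ribosome profiling together with protein half-life measurements can distinguish reduced translation from faster degradation.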